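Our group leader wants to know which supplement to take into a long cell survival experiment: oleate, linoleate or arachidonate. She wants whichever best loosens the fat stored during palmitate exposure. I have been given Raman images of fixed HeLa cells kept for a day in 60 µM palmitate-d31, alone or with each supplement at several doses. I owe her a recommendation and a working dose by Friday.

Every supplement will be judged against the palmitate-only droplets, so my scale has to describe those correctly. They will probably be ordered, with a narrow C–D band at low wavenumber. Palmitic acid-d31/oleic acid standards have failed to capture that shape, and forcing a match could distort every apparent rescue.

I need DPPC-d62 diluted with DOPC, since nearly pure DPPC-d62 resembles that starting state. I will dry spots at DOPC/DPPC-d62 ratios x of 0–8 in increments of 0.5, check their uniformity, and confirm that they overlay both control and supplemented droplets. After removing slopes and normalizing over 2000–2300 cm⁻¹, I can interpolate a reference y(x). Each droplet then gets a least-squares fit to scaled y(x), measured background and a linear baseline.

Next I will plot x against dose and recommend the supplement that moves droplets well away from 0 at the lowest concentration, allowing for variation between dishes. A score of 8 hardly beats 6, because disorder plateaus there. Controls peaking below pure DPPC-d62 are out of range, so changes from them are probably understated. Whether looser packing improves survival remains for the next experiment.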